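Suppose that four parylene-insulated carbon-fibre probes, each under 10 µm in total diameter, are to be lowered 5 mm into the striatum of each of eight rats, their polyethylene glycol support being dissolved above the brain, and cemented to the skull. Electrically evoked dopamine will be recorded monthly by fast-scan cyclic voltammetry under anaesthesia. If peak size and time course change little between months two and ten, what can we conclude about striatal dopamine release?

A dopamine molecule released in the striatum diffuses only several micrometres before a transporter recaptures it, usually within a fraction of a second. The probe therefore reports on its immediate neighbours, and the first question is whether those terminals remain normal. They experience a brief insertion injury, but the polyethylene glycol support stays outside the brain, leaving only a flexible fibre about the width of a cell body. Acute inflammation should largely have settled by month two. A thickening scar would lengthen the molecule's journey and make peaks smaller, later and broader. Stable size and time course argue against any substantial progression of that kind.

On reaching the fibre, dopamine adsorbs and is oxidised, so fouling or reference drift could change the current produced by a given concentration. To hide a real change in release, however, sensitivity would have to move by a matching amount in the opposite direction over eight months and across animals. That is possible but unlikely, and background currents and oxidation peak positions provide a check. Monthly sessions also impose little cumulative electrochemical wear.

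Between sessions, the terminals spend weeks in ordinary activity, ample time to recover from stimulation. During recording, they experience anaesthesia and an imposed, synchronous train of impulses. Anaesthesia can alter release and uptake, but with consistent depth, temperature and stimulation it should do so similarly each month. It defines the state being measured without creating a trend.

The reasonable conclusion is that electrically evoked dopamine release and its clearance remain broadly stable at these striatal sites from months two to ten, and that the probes continue to record them reliably. This applies to stimulated release under anaesthesia. It does not establish unchanged basal dopamine or behaviourally driven release, or show that the sites are identical to tissue that was never implanted.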